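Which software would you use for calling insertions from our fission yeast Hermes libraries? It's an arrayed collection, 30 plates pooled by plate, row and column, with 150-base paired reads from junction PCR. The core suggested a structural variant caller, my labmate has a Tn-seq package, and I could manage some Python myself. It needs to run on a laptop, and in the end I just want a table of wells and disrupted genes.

I'd use Cutadapt, Bowtie2 and a short Python script, with bedtools for annotation. All run comfortably on a laptop with a genome this small (use WSL on Windows). Structural variant callers expect whole-genome coverage, and although a Tn-seq package may count junctions, most won't decode pools, which is your main job.

Use Cutadapt to keep pairs whose junction read begins with the expected Hermes end, trimming that and any linker, and requiring at least 20 genomic bases. Align to the PomBase reference plus your donor plasmid, and keep reads with mapping quality of 30 or more. Set multimapping reads aside so that insertions in repeats are reported as ambiguous.

With pysam, record the first genomic base after the transposon and its strand, remembering that this is the alignment's right-hand end for reverse reads. Hermes duplicates eight bases, so use one coordinate convention for both orientations. If you amplified both ends, sum them and accept sites seen from only one. Merge weak neighbours within a few bases into the dominant site only when they share its pools, and don't remove duplicates by start position, since real junction reads all share it.

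In pandas, build a table of sites against pools, presumably 50 if you have 30 plates, eight rows and 12 columns, and normalise to reads per million. Assign a well when one plate, one row and one column clearly dominate. I'd start with at least ten reads in each and a fivefold lead over the runner-up, then adjust to the background in unrelated pools. Junctions can amplify very unequally, but each tends to behave consistently across pools, so keep a weak site with a clean address even if other insertions have far more reads. Sites appearing in several plates, rows or columns may be sibling clones or hotspots, so list their candidate wells for PCR instead of forcing a choice. Do the same when a dimension is missing.

Finally, intersect the sites with the matching PomBase GFF. Report well, coordinate, strand, gene, feature, percentage through the coding sequence and confidence, because an insertion near the very end may leave the gene functional. Check about 20 wells across different plates, including some weak calls, by junction PCR before sharing the table, which will test your cutoff and quickly expose swapped pool labels.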